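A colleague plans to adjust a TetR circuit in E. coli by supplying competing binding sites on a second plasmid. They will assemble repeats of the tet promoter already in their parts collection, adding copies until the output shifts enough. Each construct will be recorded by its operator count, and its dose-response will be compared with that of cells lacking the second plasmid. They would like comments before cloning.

The main revision is to change the repeated unit. Intact promoters are weaker TetR decoys than the same number of operators standing alone, so the records also need to state the design. Use bare operators separated by varied 10–30 bp spacers, without sigma factor binding elements and followed by a terminator.

Simply mutating the existing promoter may not achieve the same thing. The difference could come from transcription initiation, but it could also come from spacing or neighbouring DNA. The complete bare design works in either case.

Next, build a planned range of lengths. For an inverter at about ten plasmids per cell, 10–80 operators is a useful start. Extra strength can reduce inverter sensitivity tenfold or more, while in a sensor it increases leak. A few hundred sites can leave either circuit barely responsive.

Finally, give the control cells the empty backbone, which can itself change growth and output, and check array length and single-cell variation after passaging. Proceed with the bare series and retain its shortest adequate member.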